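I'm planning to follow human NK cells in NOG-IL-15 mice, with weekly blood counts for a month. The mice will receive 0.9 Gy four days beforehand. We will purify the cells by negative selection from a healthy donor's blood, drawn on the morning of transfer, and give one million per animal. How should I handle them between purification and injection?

The period before a transfer matters because cells retain the effects of recent culture. Even extra waiting in slow culture can leave yeast less viable when its food is later cut. For NK cells, the concern is expansion with feeders and cytokines, which can leave them activated and is probably why recipients sometimes lose weight. Withholding cytokines for two to four days can help, although results are mixed and need checking whenever you use expanded cells.

Yours come from that morning's blood, so there is no culture-induced activation to subside. Wash them, count viable cells, resuspend in sterile saline and inject promptly, with your normal animal monitoring.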